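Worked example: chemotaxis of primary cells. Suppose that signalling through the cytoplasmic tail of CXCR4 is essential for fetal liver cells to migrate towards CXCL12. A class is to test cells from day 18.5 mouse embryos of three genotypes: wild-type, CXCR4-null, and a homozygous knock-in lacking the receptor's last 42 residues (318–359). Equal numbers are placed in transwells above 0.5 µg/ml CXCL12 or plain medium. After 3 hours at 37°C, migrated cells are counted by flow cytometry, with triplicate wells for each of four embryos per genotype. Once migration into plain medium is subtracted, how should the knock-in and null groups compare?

The knock-in and null groups should look alike, with net migration close to zero in both, while wild-type cells migrate well above background.

Null cells have no CXCR4 with which to follow the gradient. Knock-in cells may still display the receptor and bind CXCL12, but they lack nearly all of the tail. If signalling through the tail is essential, binding cannot produce directed movement. Some cells of every genotype will cross the membrane by random movement or settling, and subtracting the plain-medium count removes that contribution.

One might wonder whether the mutations alter the mix of cells in the fetal liver, so that equal totals contain unequal numbers of potential responders. This could affect the size of a partial response, but here neither mutant has a working CXCR4 pathway for migration, so changing the proportions would still leave both near zero.

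Average the triplicates to give four values per genotype. The mutant values should scatter around zero, with a few perhaps slightly negative after subtraction.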